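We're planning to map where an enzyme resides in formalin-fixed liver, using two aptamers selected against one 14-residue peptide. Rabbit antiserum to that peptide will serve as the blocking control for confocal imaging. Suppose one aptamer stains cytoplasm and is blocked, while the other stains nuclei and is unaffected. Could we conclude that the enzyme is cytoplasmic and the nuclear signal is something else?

Both halves of that argument treat the target as though it had a single handle. When a molecule offers two, covering one can leave the other usable, and its surroundings may expose different ones in different places.

An epitope can be as short as seven or eight residues. Your antibodies and first aptamer might share one end of the peptide, while the second aptamer reads the other end, which might be more accessible in fixed nuclei. You would then be dismissing a real nuclear pool.

Failure to block would leave specificity unresolved, because the antiserum may not cover the whole peptide. Immobilise its antibodies on protein A, with and without 3 µM peptide, wash well, and apply each aptamer separately at 1 µM. If the epitopes are separate, real-time PCR should show peptide-dependent enrichment of the nuclear aptamer, with the cytoplasmic one near background.

Next, see whether a 50-fold molar excess of recombinant enzyme suppresses nuclear staining without affecting an unrelated aptamer. Confirm binding to endogenous enzyme by pull-down and blot, and check whether heat-induced antigen retrieval brings the two patterns together. If the binding tests agree, retain the nuclear aptamer and describe its staining as consistent with an epitope the antiserum leaves uncovered.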